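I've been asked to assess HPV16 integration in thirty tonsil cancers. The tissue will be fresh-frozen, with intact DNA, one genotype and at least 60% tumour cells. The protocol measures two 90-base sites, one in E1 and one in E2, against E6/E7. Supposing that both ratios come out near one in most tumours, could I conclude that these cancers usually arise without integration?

I'd be claiming that something is absent in all its forms after testing for only a couple. Detectors depend on a local feature, and forms that don't present it drop out of the count. Blots for oxidation of the enzyme PTEN go wrong this way: one oxidised form is barely detected, probably because the antibody's binding site is masked, so oxidation reads low.

My assay inspects 180 bases of a circle nearly 8,000 long. Breaks between the sites, or in the late genes, can leave both ratios normal. That undercounts integration in cervical samples, and I suspect it would in tonsils. I could write only "no disruption detected at these sites".

Since a break has to interrupt an amplicon to register, I'll cover E1 through L1 with five adjoining tiles of 1–2 kb, against an equally long E6/E7 reference. Any tile falling below my intact controls will flag integration. I'll also sequence junctions in some flagged and unflagged tumours, to test the method in this tissue and look for full-length tandem integrants, which even tiles can miss.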